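Anyone purifying proteins would assume that a soluble, histidine-tagged protein will stick to nickel resin. I read that fusions with positively charged peptides can flow straight through, possibly because the tag is hidden, although aggregation could also explain it. My takeaway is that failed capture needn't mean missing protein.

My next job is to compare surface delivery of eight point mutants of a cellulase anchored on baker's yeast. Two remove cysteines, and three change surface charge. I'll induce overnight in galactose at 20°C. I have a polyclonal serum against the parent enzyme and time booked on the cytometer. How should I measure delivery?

Simple staining would assume that every variant presents its binding sites equally, and any that folds them inward would look scarce. My serum would be the resin and its epitopes the tag, so I'd reject mutants that arrive perfectly well. Mild detergent helps the column, but I need intact cells.

In a bacterial autotransporter, one substitution can erase polyclonal surface staining while export, function and Western detection survive, apparently through altered conformation. For yeast that's only a suspicion, so I'll check. I'll put a triple FLAG tag far from the mutations in parent and variants, confirm unchanged expression, and co-stain intact cells alongside untagged and export-defective controls. Any mutant that is tag-positive and serum-negative goes down as delivered.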